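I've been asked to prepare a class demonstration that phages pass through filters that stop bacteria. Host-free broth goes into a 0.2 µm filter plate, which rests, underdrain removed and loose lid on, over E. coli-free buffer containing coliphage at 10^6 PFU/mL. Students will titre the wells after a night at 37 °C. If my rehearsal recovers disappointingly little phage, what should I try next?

My first impulse would be to prop the lid open and let evaporation pull more through. But I'd already have a small, vented compartment depending on a pool beneath it for replenishment. Such compartments can run low, because nothing ensures that water comes back as quickly as it dries off or trickles down.

Loosely covered filter wells appear to shrink even with no bacteria in them, probably for one or both of those reasons. With less liquid to collect, I could blame the membrane for a poor recovery and waste time changing plates. More airflow might only make matters worse.

The next thing to try is therefore adhesive PCR film over every well. Wicking isn't required: sealed, host-free wells can reach roughly the reservoir's concentration. I'll rub the film down on each rim, with no vents and no force on the membranes, then close the tray and run Parafilm around the joint. If the class later adds hosts to show enrichment, the film stays, since it improves broth titres despite limiting the air.

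At the next rehearsal I'll measure the volumes at both ends of the incubation and divide well titre by reservoir titre, hoping for about one. If the wells are still shrinking, I'll repair the seal before changing anything else.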